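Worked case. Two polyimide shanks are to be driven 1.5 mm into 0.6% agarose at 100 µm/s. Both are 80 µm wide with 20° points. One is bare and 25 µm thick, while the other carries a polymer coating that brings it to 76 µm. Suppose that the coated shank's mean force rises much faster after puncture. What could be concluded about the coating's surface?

The treatment changes shape along with surface. A penetrating object must both open a path and slide along it, and a change in shape can switch the way that path opens. A single force reading cannot apportion the two costs.

Here the coating triples the length of the edge that first meets the gel. Blaming its surface could overstate its friction and prompt a needless reformulation.

At 20°, thin shanks tend to cut straight cracks with nearly level force. At 76 µm, either straight or conical cracks can appear, and cones compress the gel, giving slopes tens of times greater. A few such trials could dominate the mean. Friction remains plausible too, since lubrication can lower a probe's peak force about eightfold. Laboratories report mixed results, so neither explanation should be accepted unchecked.

Film each insertion with DiI at 2 mg/mL in ethanol, and classify the cracks before averaging. Add a bare shank 76 µm thick, and measure withdrawal force for all three. Attribute the rise to the surface only if it persists at matched thickness and crack mode, and the coated shank is also harder to pull out.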